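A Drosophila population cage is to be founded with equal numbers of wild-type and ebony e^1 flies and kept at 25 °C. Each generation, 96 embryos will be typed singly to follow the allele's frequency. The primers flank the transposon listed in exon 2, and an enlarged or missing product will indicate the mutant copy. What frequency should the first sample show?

With equal breeding success the true frequency is one half. The measured frequency, however, depends on a database description of the mutation, which nobody has compared with these flies.

A stock's appearance shows that a gene is disrupted, but says nothing about where. If the DNA between two primers is of normal length, a mutant chromosome gives a normal band, and the assay appears to work while counting it in the wrong class.

Here that would push the estimate towards zero. The investigator might infer that the dark founders had failed to breed, and would have no record of the allele's real course.

This can happen with e^1. Some stocks give a roughly wild-type-sized product across the annotated insertion, for reasons that remain unknown. Results differ between laboratories, so amplify the site from dark homozygous adults before founding the cage. A normal band rules out the assay.

If any loss of ebony function will serve, found the cage with e^11, which has a confirmed deletion of about 500 bp and no detectable Ebony protein. Locate the deletion in your stock and place primers outside both breakpoints, so that a 900 bp wild-type product becomes about 400 bp. Because the shorter product can dominate, confirm that single embryos known to be heterozygous give both bands.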